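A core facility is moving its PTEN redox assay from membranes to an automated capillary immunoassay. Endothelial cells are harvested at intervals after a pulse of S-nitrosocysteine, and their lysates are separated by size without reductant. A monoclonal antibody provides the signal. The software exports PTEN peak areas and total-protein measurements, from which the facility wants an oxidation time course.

Each peak area equals amount multiplied by detection efficiency. For oxidized fraction f, detected with relative efficiency e, the oxidized share of the area is ef/(1 − f + ef). S-nitrosocysteine can make e small, so this share understates f.

The reduced peak per total protein, R, is proportional to 1 − f regardless of e. Therefore, plot its percent loss, 100 × (1 − R_time/R_untreated).

Poor detection was seen with one antibody on blots, so check yours using split lysates. Restoration by DTT, but not by ascorbate of proven activity, supports a disulfide.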